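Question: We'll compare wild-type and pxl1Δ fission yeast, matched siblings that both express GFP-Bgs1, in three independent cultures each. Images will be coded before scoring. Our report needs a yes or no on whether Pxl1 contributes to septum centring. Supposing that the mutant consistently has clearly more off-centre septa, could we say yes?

Best answer: Scorer bias is the usual objection, and coding the images deals with it. More interesting is the fusion within the machinery you're measuring, because a tag can change its carrier's interactions and distort a comparison. Two bacterial shell proteins, for instance, seem to associate only weakly when both have C-terminal tags, probably in part owing to proteolysis.

In your system, GFP-Bgs1 partly suppresses the sliding and septation defects of pxl1Δ, so a modest phenotype probably understates Pxl1's contribution. To mislead you, that would have to erase the difference, or you would have to rely on its size. You are supposing a clear difference and asking only whether a contribution exists. Partial rescue cannot have created that difference.

So yes, you could. Run the strains as planned, count septa displaced by more than 10% of cell length, describe the genotypes as usual, and report that Pxl1 contributes to centring.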